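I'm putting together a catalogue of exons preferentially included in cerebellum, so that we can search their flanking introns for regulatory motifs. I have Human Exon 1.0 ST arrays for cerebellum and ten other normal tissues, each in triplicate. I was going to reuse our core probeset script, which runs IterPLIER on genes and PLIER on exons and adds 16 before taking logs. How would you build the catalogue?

Replace that script's summaries with RMA for both genes and exons, without the 16. Your current pipeline calls about 95% of significant exons in down-regulated genes included, so your motif search could end up describing genes that are simply low in cerebellum. Stricter p-values won't help.

Recompute exon minus gene log2 change, cerebellum versus the rest. Confirm that its correlation with gene change lies within about 0.1 of zero, and that skipped and included calls are reasonably even in both higher and lower genes. Then verify candidates by RT-PCR and search for motifs around the RMA-derived set.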